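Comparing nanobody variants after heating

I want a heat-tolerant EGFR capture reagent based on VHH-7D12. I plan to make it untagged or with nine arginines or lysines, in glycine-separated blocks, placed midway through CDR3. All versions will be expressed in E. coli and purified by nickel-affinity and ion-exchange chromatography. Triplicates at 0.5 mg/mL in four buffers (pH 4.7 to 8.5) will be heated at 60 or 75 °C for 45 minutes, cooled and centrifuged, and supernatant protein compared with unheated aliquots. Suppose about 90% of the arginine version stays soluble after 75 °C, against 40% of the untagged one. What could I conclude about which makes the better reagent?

The assay measures how much protein escapes precipitation, whereas a capture reagent must also bind EGFR. Added positive charge can plausibly raise recovery from 40% to 90%, because unfolded molecules repel one another instead of aggregating. That need not mean the fold is more stable or that it recovers on cooling.

The larger problem is what else the insert does. CDR3 forms a central part of the surface with which 7D12 binds EGFR domain III, and in nanobodies this loop commonly also packs against the framework. Nine arginines or lysines plus glycine spacers, placed midway through it, would greatly lengthen the loop, displace contact residues and introduce a dense positive charge. A terminal tag might leave binding intact, but this placement will probably weaken it severely or abolish it before any heating. Nickel and ion-exchange purification do not select for binding, and comparison with each variant's own unheated aliquot would conceal the defect.

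The sizes matter. The solubility advantage is only 2.25-fold, while disrupting a principal binding loop can readily cost orders of magnitude in affinity. Arginine-rich segments also stick to nucleic acids, acidic proteins and cell surfaces, so any apparent capture could be nonspecific.

The result would therefore show only that the arginine version resists heat-induced precipitation better. The untagged version is likely to be the better reagent, since its soluble 40% probably includes refolded, active nanobody, while the variant's 90% may bind little EGFR. Move the charged blocks to a terminus, preferably the C-terminus, away from the binding surface. Then compare EGFR binding before and after heating by biolayer interferometry or ELISA titration, including an unrelated target protein, and rank the versions by the specific binding activity remaining per milligram of starting material.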